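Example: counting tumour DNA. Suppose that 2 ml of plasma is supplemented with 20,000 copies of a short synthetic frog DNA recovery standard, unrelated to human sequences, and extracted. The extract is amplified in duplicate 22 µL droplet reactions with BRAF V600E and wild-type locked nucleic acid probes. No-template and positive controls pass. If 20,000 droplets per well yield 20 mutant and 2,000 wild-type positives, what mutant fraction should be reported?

Droplet counting assumes that templates partition independently and that both alleles amplify about equally well. Plasma DNA differs from intact genomic DNA in being cut to roughly 170 base pairs, so some fragments will not span the amplicon. However, mutant and wild-type copies share the same short amplicon and are lost at similar rates. Tumour fragments tend to be slightly shorter, but that should cause only a modest bias. Short fragments also partition well without digestion.

The frog standard might seem abundant enough to interfere, but 20,000 copies of a fragment of roughly 150 base pairs weigh only about 3 femtograms, against about 7 nanograms of human DNA per well. Even if the whole spike entered one well, it would average just one molecule per droplet, far too little to compete for reagents. To create false mutants, it would need binding sites for both BRAF primers and the mutant probe, which an unrelated sequence will not realistically provide. It also contributes nothing to the wild-type denominator, and extraction recovery cancels out of the ratio.

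The remaining adjustment is for droplets holding more than one copy. The wild-type count is −20,000 × ln(1 − 2,000/20,000), or about 2,107 copies per well, while the mutant count remains almost exactly 20. This assumes that double-positive droplets, of which you would expect about two, are included in both totals.

Report a BRAF V600E mutant fraction of 20/(20 + 2,107), or about 0.94%. With 40 mutant droplets across the two wells, the 95% counting interval is roughly 0.7 to 1.3%. No correction for the frog spike is needed for this fraction, although its recovery is useful if you also report copies per millilitre of plasma.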